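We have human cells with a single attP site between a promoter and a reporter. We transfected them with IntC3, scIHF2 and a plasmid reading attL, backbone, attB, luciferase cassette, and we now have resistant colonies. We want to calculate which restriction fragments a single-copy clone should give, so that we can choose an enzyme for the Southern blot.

Open the donor circle at attL before calculating anything. Although attB is attP's natural partner, IntC3 tends to use attL without first excising the backbone. One crossover, POP′ × BOP′ → POP′ + BOP′, inserts the entire circle, giving promoter, attP, backbone, attB, luciferase, attL, reporter. The locus therefore grows by the full plasmid length, and backbone restriction sites count. Evidence for this preference is narrow, so also map entry through attB and entry of a backbone-free circle. Test all three by junction PCR, and choose a digest that distinguishes them.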